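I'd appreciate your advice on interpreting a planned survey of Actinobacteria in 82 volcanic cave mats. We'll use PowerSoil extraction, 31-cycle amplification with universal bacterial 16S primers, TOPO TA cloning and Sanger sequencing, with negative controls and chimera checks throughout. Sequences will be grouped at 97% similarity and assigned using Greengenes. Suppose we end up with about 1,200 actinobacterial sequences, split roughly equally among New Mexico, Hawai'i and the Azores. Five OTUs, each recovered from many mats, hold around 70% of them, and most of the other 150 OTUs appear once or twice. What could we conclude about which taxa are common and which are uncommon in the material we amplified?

A clone count reflects how often a sequence occurs in the PCR product and how readily it is cloned. The main question is whether sampling only about 15 actinobacterial clones per mat could create apparent dominance. If all 155 OTUs were equally abundant, each would appear about eight times and five would hold roughly 3% of sequences. Chance could not lift that to 70%. The sampling error on that share is roughly three percentage points at 95% confidence, somewhat more allowing for differences between mats.

Cloning preference or an early PCR jackpot could also inflate an OTU. However, TA cloning of similarly sized inserts is unlikely to produce so large a skew, and jackpots would not repeatedly favour the same OTUs across many mats. Extraction, primer and gene copy biases affect extrapolation to cells in the cave, but precede the amplified pool being described.

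The straightforward reading therefore holds: five widespread OTUs dominate the pooled actinobacterial amplicons, alongside a long tail of uncommon ones. Those seen once or twice each represent roughly 0.1–0.2% of the library and are uncommon overall, although they cannot be ranked reliably and could be locally abundant in a single mat. Further rare OTUs almost certainly remain unsampled.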